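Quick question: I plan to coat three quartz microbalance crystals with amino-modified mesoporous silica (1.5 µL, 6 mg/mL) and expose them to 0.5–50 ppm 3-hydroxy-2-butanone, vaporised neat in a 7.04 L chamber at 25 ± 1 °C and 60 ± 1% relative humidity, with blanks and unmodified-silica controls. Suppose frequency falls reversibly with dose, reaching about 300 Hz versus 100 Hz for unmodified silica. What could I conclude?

Water is the first alternative I would consider, because porous silica adsorbs it readily and, at 60% relative humidity, it is far more abundant than your analyte. However, steady water loading is part of the baseline, so what matters is how much it changes during exposure. To explain the 200 Hz gap within your humidity tolerance, the coatings would need to differ by roughly 100–200 Hz per percentage point, and the fluctuations would have to track each dose and reverse on each recovery. Vaporising the compound neat adds essentially no water, and fluctuations that large would show in your blanks. Humidity may add noise near 0.5 ppm, but it is an unlikely explanation for the overall response.

Unequal coating is the other possibility, since more silica could capture more vapour regardless of its surface chemistry. Each drop delivers about 9 µg, and, assuming you coat the controls the same way, effective loading would have to differ systematically by about threefold to explain the whole result. Ordinary pipetting and drying differences should be well short of that. The frequency drop on coating gives you an easy comparison of the loadings.

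The result also makes chemical sense. Surface amines can hydrogen-bond with the compound's hydroxyl and carbonyl groups, and recovery of the baseline fits reversible adsorption, although frequency alone does not identify the binding mechanism.

You could conclude that the amino-modified coating responds reversibly and dose-dependently to 3-hydroxy-2-butanone, giving about three times the response of unmodified silica at the top of your range, at 25 °C and 60% relative humidity. That supports amino modification as a real improvement in sensitivity under those conditions. Selectivity against other vapours and performance at other humidities would be separate measurements.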